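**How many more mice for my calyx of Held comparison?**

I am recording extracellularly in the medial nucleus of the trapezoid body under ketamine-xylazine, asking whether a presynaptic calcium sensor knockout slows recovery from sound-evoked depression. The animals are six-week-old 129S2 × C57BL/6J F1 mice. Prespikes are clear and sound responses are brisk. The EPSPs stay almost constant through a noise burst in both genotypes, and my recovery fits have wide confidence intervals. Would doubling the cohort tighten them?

**Best answer**

More of the same mice are unlikely to help, because you have almost no depression from which to recover. Count the spikes in your silent periods. That hybrid tends to idle at around 60 Hz, at least double the rate of C57BL/6J.

With a fraction f depleted by each spike and a recovery time constant τ, you should expect:

end-of-burst strength / resting strength ≈ (1 + fτ × resting rate)/(1 + fτ × driven rate).

A high resting rate moves this toward one. Your synapses are probably depressed before you turn the speaker on.

**Spend the effort on changing the background.** Get the allele onto pure C57BL/6J, use littermates between 30 and 60 days old, and screen their hearing by auditory brainstem response, since the strain loses high frequencies with age.

Then log a resting rate for every unit. Base your animal numbers on the units under 20 Hz, which will be only a third to a half of your yield.

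For the stimulus, use a 4 s sweep containing a 400 ms, 80 dB SPL broadband burst and a second burst 40–1280 ms later. Quantify each EPSP by its steepest rising slope, because the spike obscures the peak. Normalize the average over the first burst's last 50 ms to the pre-sound value, and fit recovery from the start of the second burst as a function of the gap.

Plot normalized strength against resting rate and compare genotypes on each side of 20 Hz. Make sure resting and driven rates match between genotypes, or a firing difference could pass for a synaptic one. Quiet controls ought to lose about 40% of their strength, and control recovery should have a time constant of roughly 200 ms.

The evidence for the strain difference is thin and its mechanism unproven, so try a few C57BL/6J wild types before backcrossing. Your hybrids are still useful for studying transmission failures.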